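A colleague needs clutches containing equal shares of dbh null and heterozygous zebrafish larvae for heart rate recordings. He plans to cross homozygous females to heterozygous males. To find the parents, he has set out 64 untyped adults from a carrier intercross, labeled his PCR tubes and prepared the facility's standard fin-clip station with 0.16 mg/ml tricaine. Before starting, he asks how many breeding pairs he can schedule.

The schedule depends on the mothers surviving identification. About sixteen of these adults should be homozygous, giving roughly eight females if the sexes are balanced. However, the bath he has prepared often kills dbh−/− adults. He could finish with clear genotypes and few females to breed.

He should replace it before any fish goes in. Mixing 6 ml of buffered 4 mg/ml stock into 294 ml of system water gives 0.08 mg/ml, which homozygotes survive. All 64 need this weaker bath because the mutants look normal. He should wait out the slower induction, clip each fish when it is on its side, unresponsive to a gentle pinch and breathing evenly, then return it at once to clean water.

He can count available pairs the next morning or once the PCR is finished, whichever is later. The cross itself is sound, but homozygotes sometimes die around mating, so he should hold females in reserve, limit handling and inspect them after spawning. Neither hazard has a measured rate, so his own losses, recorded by genotype, should guide future schedules.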